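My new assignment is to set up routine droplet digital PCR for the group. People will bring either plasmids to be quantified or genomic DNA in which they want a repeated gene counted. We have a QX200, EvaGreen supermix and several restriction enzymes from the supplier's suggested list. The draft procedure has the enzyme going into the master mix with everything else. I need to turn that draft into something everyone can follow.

The customary shortcut is to let the enzyme work while the plate is being pipetted, but some enzymes hardly cut under those conditions. In this supermix, HindIII-HF and BamHI-HF can need 37 °C, whereas ScaI-HF can cut at room temperature, though it may leave some circles. Intact arrays would count as single molecules and supercoiled plasmids could amplify poorly, so my replicates might agree nicely and all be low.

The evidence is too slim to extend to other mixes, so I'll qualify each enzyme myself. After confirming that it spares our amplicons and cuts between repeats, I'll combine 5.5 U with roughly 140 ng of DNA in 22 µL of 1× supermix. Matching tubes will get 15 minutes at room temperature or 37 °C. My agarose gel will also carry uncut material and a conventional digest.

A condition passes if it looks like the conventional digest, meaning a full-length linear plasmid band or a genomic smear. That incubation goes into the procedure ahead of droplet generation. If nothing passes, we'll predigest or change enzymes. Finally, I'll make sure warmed blanks gain no positives and that copy numbers agree with a predigested sample.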